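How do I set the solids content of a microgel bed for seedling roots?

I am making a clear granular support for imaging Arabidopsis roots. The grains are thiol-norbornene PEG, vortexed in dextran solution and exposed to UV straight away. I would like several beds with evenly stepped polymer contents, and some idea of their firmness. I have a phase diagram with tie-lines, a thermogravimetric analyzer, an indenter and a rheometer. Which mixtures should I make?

Build the series around overall PEG concentration, P. Picking evenly spaced tie-line endpoints seems natural, but they apply at equilibrium. Vortexing apparently mixes the phases partway, and a prompt cure traps something closer to the whole recipe. Different endpoints can thus give nearly identical beds.

1. Cover at least a twofold range, such as 2.2, 3.6 and 5.2 wt% PEG. Doubling P will less than double the solids.

2. Choose dextran levels that put every mixture well within the two-phase region, with the dextran-rich phase dominant. Sharing one tie-line is fine.

3. Work out the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases, whose densities ρt and ρb are about 1.0 and 1.1 g/mL.

4. Move each tube to the lamp equally quickly. Standing for over half an hour can raise polymer content markedly, and an hour may leave almost nothing to collect.

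5. Wash the grains, swell them in water and pack them identically. Take polymer fraction as the mass lost at about 350–425 °C divided by wet mass. Fit it against P with a slope and intercept, then interpolate your steps. This fraction includes water between grains, so it understates the concentration inside them.

6. Make two batches at one P on different tie-lines. They should agree. If they follow their endpoints, your process may be nearer equilibrium.

7. For firmness, regress particle modulus on P and VR, varying dextran at fixed P to distinguish them. Expect higher P to stiffen and higher VR to soften. Test predictions on recipes withheld from the fit, and confirm by rheology of annealed beds, since indentation is noisy.

Support for this is limited to one polymer pair at roughly 2–5% PEG and 22–39% dextran. Recalibrate beyond that, and do not assume it covers slow curing, microfluidics or pre-equilibrated phases.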